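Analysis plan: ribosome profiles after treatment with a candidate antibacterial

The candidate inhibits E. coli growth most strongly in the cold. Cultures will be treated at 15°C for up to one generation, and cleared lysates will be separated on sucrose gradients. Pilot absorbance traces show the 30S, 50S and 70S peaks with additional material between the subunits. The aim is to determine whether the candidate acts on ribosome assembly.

Peak position will not count as proof of a precursor. About one doubling in vancomycin at 15°C can produce a particle near 40S, overlapping true large-subunit intermediates. This effect is sparsely documented and its attribution to lysis is unconfirmed, so control profiles will be measured directly. Classification will rest chiefly on early onset, composition and maturation.

1. We will determine MICs and doubling time at 15°C. Every harvest will include candidate, vehicle, vancomycin and erythromycin cultures. The last is needed because translation inhibitors also generate abnormal particles, probably by restricting ribosomal protein supply.

2. Cultures will receive [14C]-uridine at dosing. Radioactivity and A260 will be profiled at about 1%, 15% and 100% of a doubling. Peaks that emerge only late will be scored as possible damage.

3. Turbidity and released RNA will be monitored. Lysis, or a new peak with vancomycin, will restrict comparisons to earlier harvests.

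4. Primer extension will give the 5′-unprocessed share of each rRNA as immature/(immature + mature). The reference will be the same fraction from vehicle cultures, since free 30S normally holds much immature 16S and 70S holds very little. Absolute 16S and 23S amounts will assign each peak to a subunit.

5. Proteins will be quantified by mass spectrometry against 15N-labeled ribosomes. Because degradation can also remove late-binding proteins, we will look for assembly factors, including RbfA and DeaD.

6. Washed cells will be chased with a 1000-fold excess of unlabeled uridine for up to three hours. Label must leave the peak and enter mature particles for it to count as a productive precursor. A vehicle chase will account for residual incorporation, which can last about half an hour.

7. Direct inhibition will be claimed only if bulk translation, cell-free translation and ribosomal protein synthesis all remain intact above the MIC.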